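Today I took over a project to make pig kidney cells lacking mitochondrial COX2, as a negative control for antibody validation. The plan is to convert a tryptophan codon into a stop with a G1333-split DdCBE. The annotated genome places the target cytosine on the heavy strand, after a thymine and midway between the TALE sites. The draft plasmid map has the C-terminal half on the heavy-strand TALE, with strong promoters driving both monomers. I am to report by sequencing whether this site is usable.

A quick test of the draft could make me reject a perfectly good site. It pairs the C-terminal half with the TALE reading the target's own strand, which sounds natural but tends to direct editing to the other strand.

I will redraw it with G1333-C on the light-strand TALE and G1333-N on the heavy-strand TALE. Since this preference is known from one mouse line and I have pig cells, the draft becomes my comparison. I will sequence sorted cells from both after seven days, then compare two TALEs per side in the better orientation. A good pair might edit around half the genomes in one round.

Those strong promoters also call for a precision check. I will average cytosine-to-thymine changes over all non-target mitochondrial positions and divide by the same average in untreated cells. A severalfold excess means I should cut expression, by placing a hammerhead ribozyme between the stop codon and polyadenylation signal, linking the monomers through T2A, or both. That should approach background, though I must confirm that enough COX2 editing survives.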